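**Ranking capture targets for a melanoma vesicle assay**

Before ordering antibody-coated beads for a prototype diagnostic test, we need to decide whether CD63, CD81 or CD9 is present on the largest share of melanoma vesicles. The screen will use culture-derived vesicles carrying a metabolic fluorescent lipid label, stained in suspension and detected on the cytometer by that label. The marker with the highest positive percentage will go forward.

1. Stain 1 × 10^7 labelled vesicles with 10 µg/mL anti-CD63 in 100 µL. With some melanoma vesicles, at least one antibody reads about fourfold lower in 25 µL while CD81 and CD9 hold steady, which could reverse the ranking.
2. Do not accept a flat titration as proof of full staining, because that loss persists at 20 µg/mL.
3. Try each new antibody in both volumes with input and concentration unchanged, as its sensitivity cannot be predicted.
4. Wherever 100 µL gives the higher percentage, use that value to choose the capture marker.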